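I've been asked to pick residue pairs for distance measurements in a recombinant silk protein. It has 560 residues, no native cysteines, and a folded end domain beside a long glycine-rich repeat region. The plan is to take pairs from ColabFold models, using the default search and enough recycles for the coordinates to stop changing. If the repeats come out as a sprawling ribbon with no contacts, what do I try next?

Most people would suspect too few recycles, but these runs will continue until they settle. I'm more interested in the narrow amino acid vocabulary of the region I need. Database searches can return next to nothing for sequence like that, probably because they screen out biased matches, and a predictor deprived of relatives often leaves the chain extended.

So my ribbon could simply mark where the alignment runs out. I'd decide that there were no contacts to measure, and put every label in the end domain.

My next move is to count non-gap sequences at each position, since MMseqs2 can cover the domain while barely touching the repeats. Then I'll give the unmasked sequence to Jackhmmer, using UniRef90, small BFD and MGnify, with 50% coverage and 20% identity as starting thresholds. If the repeats gain depth, I'll predict five new models and repeat the run independently. Should one fold keep appearing, I'll choose pairs whose distances distinguish it from coil, because AlphaFold2 can also invent folds for repeats.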